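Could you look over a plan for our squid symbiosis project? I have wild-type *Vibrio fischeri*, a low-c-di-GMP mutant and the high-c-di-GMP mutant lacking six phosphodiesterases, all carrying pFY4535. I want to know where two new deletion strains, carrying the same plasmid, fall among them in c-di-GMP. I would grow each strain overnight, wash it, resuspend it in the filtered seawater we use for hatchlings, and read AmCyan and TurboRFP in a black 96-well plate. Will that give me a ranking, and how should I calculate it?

Go ahead with the sensor strains you have, and rank them by their background-corrected ratio of TurboRFP to AmCyan.

This plasmid causes trouble when the high strain carries it in squid mucus. There the cells form small, diffuse groups instead of aggregates, so size has to come from separate animals given a plain constitutive label, and that strain's host reading is withheld. Your cells will be read as suspensions in a plate, where the sensor alone is appropriate for ranking strains. You have no extra labeled strains to build.

1. Start several independent cultures of each of the five strains, using the same medium, temperature and plasmid selection. Harvest them at a comparable stage of growth.
2. Wash and resuspend them in filtered seawater at the same optical density. Mix well, and keep the interval between resuspension and reading the same for all.
3. Load replicate wells from each culture. Include wells of plasmid-free cells at the same density to give the background in each channel.
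4. Read both colors, holding the settings for each channel fixed across the plate. Choose gains that leave the brightest wells below saturation.
5. For each well, calculate (TurboRFP − TurboRFP background) / (AmCyan − AmCyan background). TurboRFP responds to c-di-GMP, while the constitutive AmCyan accounts for the amount of sensor-bearing cells in the well.
6. Average the wells from each culture, and treat the independent cultures as your replicates. Plot their ratios by strain so that the spread is visible.

Keep the low, wild-type and high strains on every plate, since these are relative readings and those three provide your scale. Then order the strains by mean ratio and report where the two new deletions fall.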